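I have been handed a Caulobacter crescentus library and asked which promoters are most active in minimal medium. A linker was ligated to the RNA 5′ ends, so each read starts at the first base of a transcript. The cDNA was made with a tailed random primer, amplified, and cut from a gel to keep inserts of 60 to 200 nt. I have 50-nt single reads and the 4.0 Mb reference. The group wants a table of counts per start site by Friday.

My only reason to think these inserts outlast the reads is a gel slice, and gels let short molecules through. As many as half the reads could end in adapter. Aligning them end-to-end as they are would discard most of those and shortchange any promoter that makes short products.

So I will first search the raw reads for the primer tail and plot where it begins. If it is rare and nearly everything aligns whole, I can simply count. Otherwise I will trim 3′ ends only, note each insert length, and align everything. Leftovers get exact prefix matching, one base shorter each round, until they match or fall below 15 nt. Shuffled reads will test that floor.

I will tally first bases by strand, giving 1/n to each of n equal placements, with unique-only counts alongside.

My table needs separate columns for full-length reads, short inserts followed by adapter, and other rescued prefixes, because they may come from different promoters. A pile of short inserts might be abortive transcription, though random priming could also explain it.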